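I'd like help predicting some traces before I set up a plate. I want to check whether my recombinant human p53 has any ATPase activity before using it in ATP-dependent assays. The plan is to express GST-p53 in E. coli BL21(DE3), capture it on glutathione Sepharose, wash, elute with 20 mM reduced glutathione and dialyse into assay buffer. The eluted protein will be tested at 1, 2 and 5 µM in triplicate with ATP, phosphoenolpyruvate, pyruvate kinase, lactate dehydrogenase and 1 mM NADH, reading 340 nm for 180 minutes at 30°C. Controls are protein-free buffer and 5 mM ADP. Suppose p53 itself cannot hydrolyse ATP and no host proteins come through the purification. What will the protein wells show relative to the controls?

The protein wells will look like the buffer control, with nearly flat traces and no increase in slope from 1 to 2 to 5 µM. The ADP wells will drop steeply within minutes and then level off as NADH runs out, provided phosphoenolpyruvate is in excess over NADH.

The signal falls when ADP lets pyruvate kinase make pyruvate, which lactate dehydrogenase reduces at the cost of one NADH per ADP. With no ATPase present, the protein adds nothing to that flux.

The GST tag is there at the same concentration as p53, so it would matter if it could make ADP or oxidise NADH. It does neither, since it is a glutathione-conjugating enzyme with no ATPase activity. Any glutathione surviving dialysis will not consume NADH either, so you can leave the tag on.

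A small initial dip from ADP in the ATP stock, and a slow drift from spontaneous NADH and ATP breakdown, will appear equally in buffer and protein wells. After subtracting the buffer slope, your rate should be indistinguishable from zero at all three concentrations.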